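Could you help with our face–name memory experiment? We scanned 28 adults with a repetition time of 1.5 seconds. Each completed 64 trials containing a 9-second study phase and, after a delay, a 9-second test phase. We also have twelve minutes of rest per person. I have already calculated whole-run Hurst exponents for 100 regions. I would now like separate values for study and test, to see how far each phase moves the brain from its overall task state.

First, give yourself a reference that is processed like the phases. Cut rest into 9-second pieces, shuffle them and join 64. Then join each phase's 64 onset-locked pieces in trial order, so that every series has 384 points.

Your whole-run values cannot be the baseline. Joining short task segments generally raises the exponent, often by a few tenths, to near that of segmented rest. You would mistake that rise for a memory effect.

Apply detrended fluctuation analysis to each series. Demean it, take its cumulative sum, remove quadratic trends in windows of size s, and calculate the root-mean-square residual F(s). Average F(s) across sessions for each region and condition. H is the slope of log F against log s over small scales that are straight in all conditions. Shuffling single time points should give about 0.5.

Compare study, test and segmented rest region by region, because global means can hide large differences. Read H as an index of short-scale structure only. Evidence for the rise is limited, so check its size against your intact runs.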